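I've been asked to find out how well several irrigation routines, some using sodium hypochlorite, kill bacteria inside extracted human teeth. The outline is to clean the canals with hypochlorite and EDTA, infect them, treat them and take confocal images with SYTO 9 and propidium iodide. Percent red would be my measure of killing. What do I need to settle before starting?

I need red to mean bacteria, and this outline doesn't give me that. Root dentin cleaned with hypochlorite and EDTA stains red without ever being inoculated, more strongly when hypochlorite is used frequently. That raises percent red and could flatter every routine.

So the cleaning changes first. I'll use saline between files, sonically activated 17% EDTA for the smear layer, and an ultrapure water rinse. Bacteria still colonize after that.

The hypochlorite treatments remain, and treatment alone also brings background in EDTA-prepared roots, though I have no figure for how much. Each routine therefore needs uninfected roots, imaged before and after staining at the settings I use for infected ones.

There are no standard criteria for separating dentin from bacteria. My first attempt will be to estimate the background from those roots and exclude it, turning to culture wherever the signals won't separate.

Today I'll strike hypochlorite from the cleaning protocol and request enough extra teeth for an uninfected set in every group.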